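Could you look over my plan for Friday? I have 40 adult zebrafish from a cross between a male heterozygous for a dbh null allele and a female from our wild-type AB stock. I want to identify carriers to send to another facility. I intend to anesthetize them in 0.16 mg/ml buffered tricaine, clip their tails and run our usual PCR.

Tricaine sensitivity in this line is a problem of adults with two null copies of dbh. They often die after 0.16 mg/ml, so groups that might include them get 0.08 mg/ml throughout. Your fish have a wild-type mother, which makes them all heterozygous or wild type, and no such problem has been reported for either.

Go ahead at 0.16 mg/ml, using 8 ml of 4 mg/ml stock in 192 ml of system water. Clip each fish once it is unresponsive, and watch it recover in fresh water. About half should be carriers.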